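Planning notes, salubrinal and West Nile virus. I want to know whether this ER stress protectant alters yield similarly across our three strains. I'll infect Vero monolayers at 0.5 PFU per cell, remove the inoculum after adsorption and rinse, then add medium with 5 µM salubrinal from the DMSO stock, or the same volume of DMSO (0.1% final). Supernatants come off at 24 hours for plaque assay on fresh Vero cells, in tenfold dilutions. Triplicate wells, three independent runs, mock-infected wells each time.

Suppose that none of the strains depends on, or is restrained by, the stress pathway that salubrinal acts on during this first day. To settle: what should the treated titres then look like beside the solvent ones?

I'll start with what a Vero cell experiences. During adsorption there is no drug, so both arms begin alike, with nominally about 40% of cells infected at 0.5 PFU per cell. After the rinse, salubrinal enters and slows the dephosphorylation of eIF2α. Meanwhile, the virus translates its genome, remodels the ER and begins releasing progeny after roughly half a day. At 24 hours I am collecting mostly first-round output, perhaps with some second-round contribution.

Could the cell become a poorer producer simply because the drug makes it unwell? Sustained eIF2α phosphorylation can reduce protein synthesis, but that is the very pathway I am supposing has no bearing on yield. I would need a separate toxic effect, removing something like half the productive capacity, to see a convincing shift in plaque titre. That is unlikely after one day at 5 µM, a modest dose for salubrinal, and the DMSO is matched. Nor should protection from death add much yield, since extensive cytopathic loss generally comes later.

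Next I follow a released virion. It waits in warm medium, losing infectivity at much the same rate in either arm, and then travels into the plaque assay with some salubrinal. Could that carryover affect the fresh cells? I expect to count wells diluted roughly a thousandfold or more, where the drug is at most 5 nM before the overlay dilutes it further. That is far below its active micromolar range, so the indicator cells are effectively untreated.

Under my assumption, the treated titres should match the solvent titres for each strain, with ratios near one and log differences scattered around zero, within ordinary plaque assay variation of roughly twofold. The strains may reach different absolute titres, but each should match its own DMSO control, and the mock wells should give no plaques.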